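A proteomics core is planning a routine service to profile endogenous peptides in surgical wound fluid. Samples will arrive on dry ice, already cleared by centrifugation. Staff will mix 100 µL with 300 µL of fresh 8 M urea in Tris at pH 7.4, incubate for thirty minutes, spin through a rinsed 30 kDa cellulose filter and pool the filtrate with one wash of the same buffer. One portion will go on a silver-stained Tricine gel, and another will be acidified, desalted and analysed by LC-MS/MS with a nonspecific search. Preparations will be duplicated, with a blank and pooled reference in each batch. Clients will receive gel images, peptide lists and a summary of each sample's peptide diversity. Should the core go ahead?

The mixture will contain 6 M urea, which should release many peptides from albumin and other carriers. Releasing many is not the same as releasing most, though. If a sample gave few bands, how would staff tell a peptide-poor fluid from a poor extraction? The blank, duplicates and reference cannot separate these, because all use the same buffer. Only a different extraction of the same fluid can.

The outcome cannot be predicted from the chemistry and had to be measured experimentally. Wound fluid filtered in urea alone tends to look poorer in peptides than it is, both on silver gels and by mass spectrometry. Adding an acid-labile surfactant or acid before the spin improves the yield, possibly by loosening peptides from retained proteins or the membrane. Acidification afterwards comes too late.

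The core should revise the method to include RapiGest at 0.05% final concentration during the urea incubation. Since the supporting evidence is limited, it should first run a few split fluids with and without the additive and compare bands and unique peptide counts. Clients should receive diversity summaries only once that comparison has settled the buffer.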